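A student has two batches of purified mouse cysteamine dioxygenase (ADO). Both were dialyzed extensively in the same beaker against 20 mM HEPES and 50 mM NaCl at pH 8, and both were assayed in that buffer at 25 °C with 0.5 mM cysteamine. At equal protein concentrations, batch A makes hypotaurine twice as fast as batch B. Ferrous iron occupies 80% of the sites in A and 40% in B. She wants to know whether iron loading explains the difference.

1. What would most people try first?

They would divide each rate by the concentration of ferrous enzyme and compare the results.

2. When would that mislead, and does it here?

It misleads when the assays differ substantially in glycerol, which activates mouse ADO toward dilute cysteamine about sevenfold at 55%. These batches were dialyzed and assayed in the same glycerol-free buffer, so that cause is absent.

3. What should she conclude?

She should normalize as usual. Twice the rate from twice the ferrous enzyme means equal activity per site, so iron loading explains the difference.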